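A hasty reader assumes that any amyloid clusters silenced by the chaperone BRICHOS must have formed on fibrils, since it blocks that route. But BRICHOS also disarms finished clusters that arose from free protein. Their ability to make membranes leak vanishes, and they are assigned the wrong birthplace.

A similar trap awaits anyone blocking N-type calcium channels in dendrites. These channels activate potassium channels that help end the voltage spike. Blocking them broadens the spike, so total calcium entry can rise, concealing their contribution. Disable the potassium channels first, and the expected fall appears.

In both cases, the inhibitor has a second path to the measured signal.

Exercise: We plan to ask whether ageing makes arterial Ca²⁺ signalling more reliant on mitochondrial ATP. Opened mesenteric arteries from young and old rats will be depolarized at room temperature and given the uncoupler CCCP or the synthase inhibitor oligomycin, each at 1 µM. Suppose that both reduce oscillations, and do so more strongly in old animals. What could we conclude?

Solution: The argument for ATP holds only if oligomycin has no other path to the oscillations. But the synthase is coupled to the respiratory chain, much as N-type channels are to potassium channels, and blocking it can raise reactive oxygen species (ROS). As with BRICHOS, the extra action removes signal and inflates the target's apparent role. Old arteries might simply make more ROS, or tolerate them less well. We could conclude only that they are more sensitive to the drugs.

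Oligomycin can suppress oscillations oxidatively while CCCP acts differently, probably through depolarization. Evidence from different laboratories conflicts, so check at both ages. Repeat vehicle and both drugs with and without the mitochondrial antioxidant MitoTEMPO (10 µM), and measure superoxide and total ROS. Compare fractional inhibition, with rats as replicates. Rescue from oligomycin alone implicates ROS in that drug's effect, while rescue from both suggests a shared oxidative cause. Where inhibition survives, verify that the antioxidant worked and measure ATP before invoking its loss.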